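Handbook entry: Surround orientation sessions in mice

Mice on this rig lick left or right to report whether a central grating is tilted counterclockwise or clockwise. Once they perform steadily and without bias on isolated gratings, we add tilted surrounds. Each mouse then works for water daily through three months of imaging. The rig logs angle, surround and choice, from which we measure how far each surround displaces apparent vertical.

Paying for physical tilt will understate the displacement, because mice learn to offset it. Rewarding ambiguous angles randomly, always or never leaves lopsided errors elsewhere, so offsetting still pays.

1. Interleave isolated gratings, since one curve cannot distinguish perception from side preference.
2. Fit all surrounds together: Pr(clockwise) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c). Here x is angle, Φ the cumulative normal, λ lapse rate, S_c noise and D shared decision bias. The perceptual shift P_c is zero for isolated gratings.
3. Build priors from earlier sessions or other mice, allowing for daily variation. Flat priors make the boundary swing.
4. Start boundaries at the prior means. Once every condition has appeared, update after each trial to keep ahead of learning.
5. Most importantly, water clockwise reports above the posterior mean of P_c and counterclockwise reports below it. Omit D so that side preferences remain costly.
6. Track estimates across sessions, because shrinkage suggests compensation.

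Evidence for this procedure is limited, so first confirm that it recovers known shifts from simulated learners.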